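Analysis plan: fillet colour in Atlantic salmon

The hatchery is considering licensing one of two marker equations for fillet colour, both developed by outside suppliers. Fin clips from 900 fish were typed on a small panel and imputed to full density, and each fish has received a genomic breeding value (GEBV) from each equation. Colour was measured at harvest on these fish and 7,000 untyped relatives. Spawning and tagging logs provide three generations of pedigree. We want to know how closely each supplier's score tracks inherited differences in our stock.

Each equation will be assessed by bivariate REML, with the GEBV's residual variance freely estimated. Although a GEBV is fully heritable in principle, imputation mistakes and errors in the logs add variation that the pedigree cannot explain, sometimes more than half of the total.

Fixing that residual at zero would count the noise as genetic. For independent noise and a GEBV heritability of 0.5, accuracy should come out about 30% too low. Omitting a positive residual covariance should bias it upward. Because the equations weight error-prone markers differently, these constraints could even favour the wrong supplier.

1. We will exclude records of any fish used in training, and retain untyped relatives and the full pedigree.

2. We will fit each GEBV separately as mean + fish + residual. A heritability clearly below one will prompt an audit of family assignments, clip labels and imputation.

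3. Each GEBV model will be joined to colour = sex + harvest group + fish + residual. Additive effects will have covariance G ⊗ A, where A is the pedigree relationship matrix and G is unstructured.

4. Both residual variances will be estimated, together with their covariance, since typed fish also have colour records. Starting values will be the univariate variances and small covariances, with the GEBV residual starting at no less than 5% of its variance. Positive definiteness will be the only constraint.

5. Accuracy will be cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for colour and GEBV.

6. Only if a GEBV residual converges to zero will we fix it near zero and remove the residual covariance. Otherwise, that constrained fit will serve as a sensitivity check, since the expected biases rest on theory.

Each accuracy will be reported with GEBV heritability and standard errors. Our data may be too few to separate the suppliers, and free residuals cannot rescue an equation unsuited to our strain.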